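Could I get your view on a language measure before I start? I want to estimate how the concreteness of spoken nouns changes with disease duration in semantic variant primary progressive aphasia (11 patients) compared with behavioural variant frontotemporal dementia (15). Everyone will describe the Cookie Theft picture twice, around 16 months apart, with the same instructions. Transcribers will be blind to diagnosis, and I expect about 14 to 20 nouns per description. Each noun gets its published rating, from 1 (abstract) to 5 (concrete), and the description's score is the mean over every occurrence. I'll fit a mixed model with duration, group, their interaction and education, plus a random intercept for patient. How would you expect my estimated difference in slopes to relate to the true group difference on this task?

I'll start with how much a mean of so few nouns can wobble. If ratings within a description have a standard deviation of roughly 0.6, then 17 nouns give an error near 0.15, somewhat more with repetitions. Two visits 1.3 years apart give each patient's slope an error of about 0.16 points a year, or about 0.06 for the difference between groups of 11 and 15. That is substantial beside a plausible effect of 0.05 to 0.1 a year, but it pushes in neither direction. Patients who produce fewer nouns give noisier means without systematically lower ones.

Could the scale saturate? Words like boy, stool and cookie sit near 5, so there is little room to rise. However, I'd expect semantic variant patients to move downward as specific names give way to words like thing and stuff, and there is ample room for that. Counting every occurrence captures those substitutions. Running out of nouns would matter if descriptions shrank to a handful or patients dropped out, but 14 to 20 at both visits is well clear of that.

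I also wonder about the duration term, which blends change within patients with differences between them. If durations have a standard deviation of roughly 2.5 years, the comparison between patients will probably carry more weight than the 16-month follow-up, bringing the standard error down to perhaps 0.03 or 0.04. An error of about a year in recalled onset would flatten that component by roughly 15 percent. That amounts to around 0.01 points a year, well below the sampling error, and fitting baseline duration and elapsed time separately would show any gross disagreement.

So I'd expect your estimate to be centred close to the true group difference on this task, with no large systematic inflation or shrinkage. It will be imprecise, with a 95 percent interval of very roughly 0.07 points a year either side, so a modest real difference could miss significance.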